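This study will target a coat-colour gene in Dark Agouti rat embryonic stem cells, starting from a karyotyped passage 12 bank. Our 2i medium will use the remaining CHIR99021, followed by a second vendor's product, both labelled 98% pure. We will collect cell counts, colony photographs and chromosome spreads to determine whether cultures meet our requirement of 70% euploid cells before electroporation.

**Rationale.** The vendor change will be evaluated before targeting. A different CHIR99021 source can make half or more of rat ES cells aneuploid in three passages without visibly affecting growth. Labels, cell counts and photographs therefore cannot support acceptance.

**Design.** Working cultures will remain in the proven product. One unexposed bank vial will be divided between the two products, each at 3 µM with 0.5 µM PD0325901. After at least three 48-hour passages, a blinded scorer will karyotype about 55 metaphases per arm, with supplier and lot recorded.

**Analysis.** For euploid fractions p and metaphase totals n, the drop is p_old − p_new. Its approximate 95% interval extends 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new] either side. This should usually detect a 25-point loss, without identifying its cause.

**Decision.** A clear drop means rejection. Two poor arms will prompt examination of the stock, shared reagents and spreads. An ambiguous result will require another thaw and more metaphases. We will switch only if the new arm reaches 70% and the interval excludes our chosen unacceptable loss of 15 points.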